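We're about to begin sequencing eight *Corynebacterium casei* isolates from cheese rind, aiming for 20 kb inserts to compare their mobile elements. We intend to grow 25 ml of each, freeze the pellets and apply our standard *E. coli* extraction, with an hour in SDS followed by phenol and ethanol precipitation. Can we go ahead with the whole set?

You are carrying a method from an easily opened cell to a much better protected one. A treatment that dissolves membranes may leave a reinforced wall standing, and the DNA is then thrown away with the debris. The natural response, grinding, gets it out but shortens it.

I therefore suspect that you would see watery lysates and poor yields, and might blame the cultures. In *C. glutamicum*, even extended detergent exposure can fail, while mechanical lysis can cut DNA to 2–8 kb. Your species may differ, so try one isolate before spending all eight.

Beside your standard tube, test the Zymolyase method that can recover about 20 kb from *C. glutamicum*. An enzyme for yeast glucan sounds irrelevant to a wall containing none, but what you buy contains protease too. That component may let the detergents in, though this is untested and the method derives from a single isolate. A purified glucanase is consequently no safe substitute.

Give one pellet 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80, plus 30 units of Zymolyase 100T. Give another the same buffer without it. Keep both at 50°C for 30 minutes and 37°C for 3 hours, then extract by inversion. Process the remaining isolates with whichever treatment gives enough DNA by fluorometry and fragments near 20 kb on a gel.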